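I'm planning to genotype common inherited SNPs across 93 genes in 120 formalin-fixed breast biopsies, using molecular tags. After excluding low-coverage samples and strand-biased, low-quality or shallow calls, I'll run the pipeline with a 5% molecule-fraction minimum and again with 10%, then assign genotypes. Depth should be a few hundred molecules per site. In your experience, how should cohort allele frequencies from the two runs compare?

Let's draw where inherited alleles sit: near 0%, 50% or 100% of molecules. With 300 molecules, a heterozygote's sampling standard deviation is about three percentage points, so both cutoffs are far below it. Only calls between 5% and 10% can differ between runs.

Could we lose true variants unevenly, especially C-to-T changes that resemble fixation damage? Deamination usually affects a small fraction of molecules at any given site, whereas real alleles have abundant support on both strands. The strand and quality filters are also identical in both runs. An occasional artefact may clear 5%, but it should rarely become a heterozygous genotype.

We should also consider loss of heterozygosity if the biopsies contain tumour. Pushing an inherited allele below 10% generally takes roughly 80–90% tumour content as well as loss at that locus. That will affect few calls, and each changed heterozygote moves the cohort frequency by only 1/240, about 0.4 percentage points.

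We should therefore expect virtually identical allele frequencies, with most SNPs matching exactly and a few differing by an allele or two. The 5% run may contain more low-fraction artefacts in its raw variant list, but those should barely affect common SNP genotypes.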